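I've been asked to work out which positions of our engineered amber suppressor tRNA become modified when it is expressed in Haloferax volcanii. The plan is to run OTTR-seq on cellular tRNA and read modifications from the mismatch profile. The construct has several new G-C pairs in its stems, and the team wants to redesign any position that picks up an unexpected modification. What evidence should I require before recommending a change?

Those new pairs are where a significant 5% signal could mislead me. In archaeal OTTR-seq, G and C without known modifications often reach that standard and run above A and U, which may reflect their intrinsic error rates. We could end up rebuilding a perfectly good stem.

The most useful control is an unmodified transcript of the suppressor, taken through the same preparation. I'll work out what share of its well-covered positions, base by base, are significant and above 5%. The test will be a beta model against each base's 75th-percentile rate across mature tRNA reads, with adjusted p under 0.05.

If the transcript is well under 5% at all bases, one cutoff suffices. If its Gs or Cs pass noticeably more often, I'll require over 10% for that base, subject to tuning, and over 5% for A and U.

Weaker significant positions go on a watch list, and quiet ones could still hold pseudouridine. I'll propose redesign only at unexpected sites that are significant and clear their own base's cutoff.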